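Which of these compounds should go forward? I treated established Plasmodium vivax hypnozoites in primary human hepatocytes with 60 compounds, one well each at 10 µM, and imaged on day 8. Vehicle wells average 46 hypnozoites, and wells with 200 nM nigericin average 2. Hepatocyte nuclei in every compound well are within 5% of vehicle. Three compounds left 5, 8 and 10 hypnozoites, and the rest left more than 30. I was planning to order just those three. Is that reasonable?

Yes, order those three.

A high count can mislead when the compound also injures the hepatocytes. Damaged hypnozoites stay countable until they are cleared, and clearance appears to need a healthy host. A selective compound can therefore look inactive at a toxic 10 µM dose, which is why wells losing roughly 20% or more of their nuclei deserve a lower-dose retest whatever their parasite counts. Your nuclei are all within 5% of vehicle, so you have no such wells, and the ordinary ranking applies.

1. Check the controls. Your vehicle mean is within the desired 40–50 hypnozoites per well, and nigericin gives a wide window.

2. Calculate inhibition as 100 × (vehicle − test)/(vehicle − positive control). With your denominator of 44, the three compounds give 93%, 86% and 82%. Everything else is below about 36%.

3. Advance the nontoxic compounds above about 75%, which are the three you chose. The other 57 need no dilution retest on account of toxicity.

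4. Confirm each hit in duplicate, using about twelve threefold dilutions from 50 µM. Count nuclei again, since a single well can miss toxicity and this series goes above your screening dose.

5. Find the concentration causing 20% nuclei loss, or report it as above 50 µM if that loss is never reached. Fit a sigmoid to obtain the parasite EC50. Use every point unless the new doses produce both host damage and rebounding counts, in which case plot those points but leave them out of the fit.

6. Accept compounds whose inhibition repeats at doses with no nuclei loss.

As with any day 8 readout, slow-clearing compounds such as primaquine can be missed even in healthy cultures. If you suspect that your set contains any, read them at days 12–20. That does not change your decision on these three.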